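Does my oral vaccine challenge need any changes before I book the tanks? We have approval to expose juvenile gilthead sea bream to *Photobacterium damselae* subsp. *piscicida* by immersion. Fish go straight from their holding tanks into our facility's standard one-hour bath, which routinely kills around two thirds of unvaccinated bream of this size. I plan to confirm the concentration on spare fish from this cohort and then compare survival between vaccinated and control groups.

Your plan is sound. Immersion with this bacterium becomes troublesome when too little gets into the fish. That seems to happen with intact yellowtail kingfish dipped for only a couple of minutes, where mortality stays low and uneven despite higher concentrations. There, a small tail cut under anesthesia provides an entry site.

Your hour-long bath already produces suitable mortality in bream, so entry is not limiting. Wounding would add harm and bypass a barrier at which your vaccine might act.

Run the confirmation at your usual concentration and on either side of it, in duplicate tanks, and select the one giving about 60–80% mortality. Expose both groups identically with good aeration, and verify the bath by plate count. Use replicate observation tanks so that a tank difference cannot pass for protection. Euthanize moribund fish, count them as deaths, and confirm infection by kidney culture and PCR, testing survivors too. Then report relative percent survival as 100 × (1 − vaccinated mortality/control mortality).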